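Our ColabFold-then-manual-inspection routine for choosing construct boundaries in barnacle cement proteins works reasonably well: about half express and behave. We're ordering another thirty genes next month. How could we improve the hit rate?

The biggest gain will probably come from ordering two or three boundary variants for fewer targets, guided by why your earlier constructs failed. Half is already respectable for cement proteins, which are naturally inclined to stick and aggregate.

Before ordering, sort past failures into no expression, insoluble, and lost during purification. Compare them with the successes for cysteine content, length, hydrophobicity and terminal pLDDT, then spend your effort on the commonest problem.

- For boundaries, remove signal peptides, cut between PAE blocks, and avoid splitting helices or predicted disulfides. Try one tight construct and one with five to ten extra residues at each end, and repredict both to check for an exposed core.
- For shallow alignments, add homologues from barnacle transcriptomes. ColabFold's default search can leave low-complexity repeats almost unaligned and looking like coil, so if their coverage is thin, try a Jackhmmer alignment before trimming them. If a tentative fold appears, test constructs with and without it. If confidence stays low, cut at conserved or repeat boundaries.
- For cysteine-rich proteins such as cp20k, try SHuffle cells or secretion from Pichia, since trimming won't fix disulfide pairing.
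- For poor expression or solubility, compare a plain His tag with cleavable SUMO or MBP, inducing overnight at 16 to 18 °C with 0.1 to 0.3 mM IPTG.
- For purification losses, screen pH and salt, use low-binding tubes, and keep urea purification and refolding as a fallback.

Order the longest version of each gene and make truncations by PCR to stretch the budget. Screen in small cultures alongside a previous success, and score them after tag cleavage, because MBP can keep a misfolded protein soluble.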